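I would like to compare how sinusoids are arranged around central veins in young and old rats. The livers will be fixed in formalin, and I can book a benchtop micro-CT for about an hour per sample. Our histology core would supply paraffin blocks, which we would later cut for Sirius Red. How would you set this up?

Quick wax scans may miss sinusoids, though optimized ones can resolve even nuclei. Labs get differing results, so first scan one narrow core for hours to days, using drift correction and phase retrieval, and check it against a stained section.

If contrast stays poor, freeze-dry a fixed, unstained piece. In human liver this visibly reveals sinusoids and preserves later staining, but rat tissue needs its own check. Sparse measurements suggest only about 30% of the volume remains. Change preparation only if detail improves and the shrinkage and Sirius Red staining are acceptable.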